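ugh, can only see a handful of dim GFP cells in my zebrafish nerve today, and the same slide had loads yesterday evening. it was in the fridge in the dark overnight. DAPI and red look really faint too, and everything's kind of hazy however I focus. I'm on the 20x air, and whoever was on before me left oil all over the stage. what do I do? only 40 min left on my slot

There's probably oil on the 20x air lens, which would make every channel dim and hazy. Your sample is very likely fine.

- Remove the slide and wipe the stage. Clean any oil off the coverslip with a little ethanol, without shifting it.
- Blot the objective with lens paper, then wipe gently with fresh paper and the facility's lens cleaner. It often takes several passes.
- Recheck DAPI using yesterday's settings.

If it's still hazy after five minutes, try another dry objective. A crisp image points to the 20x, so carry on with the other lens, key samples first. If both are bad, check for condensation or dried mountant and try another slide.

Message the facility manager about the oil now, and ask for your lost time back.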